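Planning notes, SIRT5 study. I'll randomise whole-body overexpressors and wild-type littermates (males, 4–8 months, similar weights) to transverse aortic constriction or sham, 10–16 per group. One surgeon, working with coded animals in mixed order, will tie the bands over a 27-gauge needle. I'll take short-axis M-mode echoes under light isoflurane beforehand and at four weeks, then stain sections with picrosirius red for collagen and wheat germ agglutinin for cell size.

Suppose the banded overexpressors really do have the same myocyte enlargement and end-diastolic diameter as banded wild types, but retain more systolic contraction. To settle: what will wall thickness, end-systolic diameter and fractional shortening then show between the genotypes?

Your prediction depends on whether one M-mode line fairly represents the ventricle. The method was developed on human hearts and assumes a reasonably symmetric chamber that contracts uniformly. That fails after an infarct, where the line may cross or miss a scar. Aortic constriction loads the whole ventricle, however, and its fibrosis is mostly interstitial and perivascular. With a high-frequency probe at the papillary level, regional differences are unlikely to be large enough to hide a real difference in contraction.

The other question is whether equal myocyte enlargement means equal wall thickness, since the wall also contains matrix. If collagen differed by a few percent of tissue volume, a wall roughly a millimetre thick would change by a few hundredths of a millimetre, about the limit of what you can resolve. It would take much greater fibrosis or myocyte loss in one genotype to separate them, and your picrosirius sections would reveal scarring on that scale.

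You should therefore see similar end-diastolic wall thickness in the two banded groups, with both above their shams, and a smaller end-systolic diameter and higher fractional shortening in the overexpressors. Fractional shortening is the difference between end-diastolic and end-systolic diameter divided by end-diastolic diameter, so those last two findings express the same change. For illustration, with both groups at 4.0 mm in diastole, systolic diameters of 2.8 and 3.2 mm give 30% and 20%. Wall thickness measured in systole should be somewhat greater in the overexpressors because their walls thicken more as they contract, so use the diastolic value to compare hypertrophy.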